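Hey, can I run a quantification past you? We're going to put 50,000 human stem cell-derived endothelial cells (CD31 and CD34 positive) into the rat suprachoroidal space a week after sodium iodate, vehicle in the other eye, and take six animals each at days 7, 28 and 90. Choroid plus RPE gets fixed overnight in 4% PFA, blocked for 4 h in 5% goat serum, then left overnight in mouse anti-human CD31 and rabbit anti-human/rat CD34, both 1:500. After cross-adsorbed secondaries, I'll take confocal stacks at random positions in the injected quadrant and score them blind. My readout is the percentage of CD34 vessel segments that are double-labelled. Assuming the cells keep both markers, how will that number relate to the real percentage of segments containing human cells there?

I'll start with what gets counted. CD34 marks vessels of both species, while human CD31 marks the graft, so a segment containing human endothelium enters both numerator and denominator, and a host segment enters only the denominator. That is the right fraction.

Could rat vessels look human? Injured tissue contains rat IgG that an anti-mouse secondary might recognise, but cross-adsorption against rat largely removes that route, and a human-specific CD31 antibody should bind little rat protein. Iodate also leaves autofluorescent RPE debris and macrophages. These are generally granular and bright across channels, whereas a positive segment needs membrane staining that follows a vessel. False calls would matter if true incorporation were only around a percent or so, and the equally injured vehicle eyes, assuming iodate goes into both, will measure that floor directly.

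I also wonder whether staining or imaging could favour superficial graft cells over deeper host vessels. That would require a substantial part of the vascular bed to go unseen. Rat choroid is only a few tens of micrometres thick, both markers are surface proteins, and overnight incubation should give reasonable access. Melanin could limit depth in a pigmented strain, but that would be evident as CD34 signal fading through the stack. Confocal sectioning should also separate most cells lying over a vessel from those in its wall.

I would expect your number to track the real percentage of segments containing human cells reasonably closely, with vehicle eyes near zero. It applies to the injected quadrant at each time point, and I'd go ahead as planned.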